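At an ambiguous junction position in an antibody's heavy-chain CDR3 (HCDR3), the commonest residue in unexposed people can be neither the mature nor the D-encoded one, and can lead by a wide margin. Choosing between those two can therefore give an inferred germline that misrepresents the B cells a vaccine must prime. For screening immunogens, your best bet is the commonest residue. This gives a workable construct, though it is not shown to yield better immunogens.

Each person makes their own junctions. Trimming and nucleotide addition are one possible reason a third residue dominates, and the J segment's contribution is another.

Native-like HIV envelope trimers can bind partially reverted antibodies yet show no detectable binding to the repertoire-informed germline. Displacement of a glycan by the common residue and a germline neighbor likely contributes. The structural comparison is not like-for-like, because the germline and mature antibodies differ at many positions and sit on slightly different engineered trimers. The neighbor or other differences could be mainly responsible.

1. Obtain deep heavy-chain repertoires from several unexposed donors. Long-HCDR3 precursors can be rarer than one per million sequences.
2. Revert the clearly templated D and J residues.
3. Build an amino acid pattern from the D motif through the end of HCDR3. Preserve spacing, anchor the end, and put a wildcard at the ambiguous position. Allow germline or mature residues at mutated D positions.
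4. Search HCDR3s of your antibody's length, leaving the V-D junction unconstrained. If matches are scarce, check whether nearby lengths favor similar residues, then try including them.
5. Count each clonotype once per donor, and divide each residue's count by the total.
6. Take the most frequent residue. Confirm that it recurs across donors and clonotypes and survives dropping any one donor. Report sparse counts or near-ties as uncertain.
7. Test immunogen hits against diverse natural precursors. These differ at many junction positions, and even submicromolar binders of your construct can fail to bind them detectably.

If you have already screened with a residue that loses the search, compare binding of two constructs differing only there. Re-screen with the common residue if they differ.

The residue preference is known to hold at position 100p in 30-residue human HCDR3s resembling that of the HIV antibody PG9, where tyrosine beats the mature asparagine and D-encoded threonine. The binding and glycan patterns hold for that antibody in vitro with BG505-based trimers. Check before relying on any of these elsewhere. Nucleotide alignment and phylogenetic inference remain right for reconstructing one lineage's history.

By default, build your screening germline with the commonest residue, and confirm hits against natural precursors.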